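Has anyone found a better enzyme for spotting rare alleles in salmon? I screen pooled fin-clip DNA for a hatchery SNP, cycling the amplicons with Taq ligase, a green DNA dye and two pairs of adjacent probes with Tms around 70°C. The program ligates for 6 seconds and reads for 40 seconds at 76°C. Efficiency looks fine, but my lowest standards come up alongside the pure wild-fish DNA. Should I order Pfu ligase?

Try trimming that 40-second read first, because switching enzymes may gain you nothing. Although 76°C exceeds your probes' Tms, the ligase probably still catches briefly paired probes, making false products that amplify. Ten surplus seconds can cost about threefold in sensitivity without affecting efficiency.

Use the briefest read your machine performs reliably, perhaps 15–30 seconds, and trim one probe per strand to a Tm of 65–67°C. This hasn't been widely tested, so compare both programs using standards and about 25 wild-fish controls. Look for a wider gap between the controls and your lowest standard.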